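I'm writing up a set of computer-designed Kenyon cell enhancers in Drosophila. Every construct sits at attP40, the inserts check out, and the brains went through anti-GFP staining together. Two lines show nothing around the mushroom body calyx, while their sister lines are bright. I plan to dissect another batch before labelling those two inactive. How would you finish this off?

Co-stain both dark lines with mouse anti-Dachshund and rabbit anti-GFP, using spectrally separate secondaries. Their Kenyon cells may be missing or changed, which attP40, correct inserts and bright sisters cannot rule out.

Image about ten age-matched brains per line beside a positive line. Locate the Kenyon cell clusters anatomically, since Dachshund labels other neurons, and scan their full depth.

If Dachshund looks normal, write, "No GFP was detected in Dachshund-positive Kenyon cells." If the clusters lack both signals, report the line as inconclusive, with possible cell loss. If Dachshund is absent throughout the brain, restain.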